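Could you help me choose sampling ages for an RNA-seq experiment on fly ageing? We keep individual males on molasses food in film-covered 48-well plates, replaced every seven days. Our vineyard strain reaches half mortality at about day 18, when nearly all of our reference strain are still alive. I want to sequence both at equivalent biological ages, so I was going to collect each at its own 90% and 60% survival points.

Remeasure those curves before fixing any dates. Week-old sealed wells collect condensed water, which seems to kill some strains prematurely, so your vineyard flies may still be biologically young at day 18.

Switch both strains to 96-well plates, since larger wells offer no protection and may hurt ageing flies. Above all, replace the plates every 2–3 days. Run weekly-change plates and vials alongside for the full duration, because this explanation is unconfirmed for your stocks. If the strain gap shrinks with frequent replacement, discard the old dates. Take sampling ages from the frequent-change curves, and house the sequencing cohort identically.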